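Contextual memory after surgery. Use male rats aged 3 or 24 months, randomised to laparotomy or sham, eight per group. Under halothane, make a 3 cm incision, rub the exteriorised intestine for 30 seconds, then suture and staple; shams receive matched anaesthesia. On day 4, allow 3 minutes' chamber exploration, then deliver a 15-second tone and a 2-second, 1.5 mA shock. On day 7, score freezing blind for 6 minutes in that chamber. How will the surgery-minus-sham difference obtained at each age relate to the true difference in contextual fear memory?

Freezing is scored as the absence of all movement except breathing, so a rat that is simply inactive could be credited with remembering. Old rats do move less, but each surgical group is compared with shams of the same age, which removes that shared baseline. To bias the difference, surgery itself would have to cause appreciable immobility on day 7. Pain and sickness after a brief laparotomy are concentrated in the first two or three days, and normal movement has generally returned by a week. A slightly sluggish rat also still sniffs, grooms and turns its head, none of which counts as freezing. Any residual immobility would add freezing, so it could slightly understate a memory deficit but would not create one. Matched anaesthesia and blind scoring remove the other obvious differences between groups.

At each age, the surgery-minus-sham difference should therefore be a fair estimate of the true difference in contextual fear memory, within the sampling error of eight rats per group, with a negative value indicating impairment after surgery.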